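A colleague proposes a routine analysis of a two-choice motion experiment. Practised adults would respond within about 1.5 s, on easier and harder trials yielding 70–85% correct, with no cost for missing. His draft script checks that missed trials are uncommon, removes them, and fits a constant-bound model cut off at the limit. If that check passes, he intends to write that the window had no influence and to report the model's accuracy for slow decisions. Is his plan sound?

He should drop the claim that the window had no influence, and test the model against late responses before reporting from it. In this kind of task, misses can remain uncommon while estimated accuracy slides to about 50% at the deadline for both difficulties. His check would pass, yet his model would overestimate slow-decision accuracy. Participants might be lowering their standard of evidence or guessing just in time, and either would keep misses low.

Because findings vary from lab to lab, he should not assume that slide either. The essential addition is a plot of his own accuracy against response time, split by difficulty, with confidence intervals and omission counts.

To estimate the endpoint, he can fit a two-piece logistic function to every participant's correct and incorrect trials. The opening slope should be nonnegative, with the breakpoint sought at 10 ms intervals up to 1 s. Since this supposes smooth change and extends beyond most of the data, the late slope and omission rate belong beside it. He should also apply it to data generated with constant bounds, to find out whether it reaches chance spuriously.

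His model then needs a competitor in which both accumulators receive the same growing urgency signal, with free offset, shape and scale. Both models need drift variability. The competitor wins when misses are heavily punished, but that is not established for unpunished misses. It also uses more parameters and fits just as collapsing bounds would. He should assess predicted omissions and late accuracy along with BIC.

The original model can stand if it gets both predictions right and its BIC is comparable. Fewer omissions or a sharper drop would call for comparing urgency with timed guessing and adding blocks without a deadline. If slow trials are too few to settle the matter, he should omit the endpoint and publish only conclusions that survive under both fitted models.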